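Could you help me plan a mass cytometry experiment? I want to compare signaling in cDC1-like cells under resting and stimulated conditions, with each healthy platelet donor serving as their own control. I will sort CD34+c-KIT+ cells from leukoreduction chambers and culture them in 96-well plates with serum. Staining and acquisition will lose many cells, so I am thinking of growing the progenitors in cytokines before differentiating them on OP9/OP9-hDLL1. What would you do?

Progenitors from non-mobilized adults, including your platelet donors, do not expand in a week of cytokines without feeders. Begin in coculture instead, with human marrow mesenchymal stromal cells (MSCs) replacing parental OP9. That replacement yields approximately tenfold more live cells and a richer cDC1-like fraction.

Lay down 3,000 feeders per round-bottom well, 75% MSCs (16 Gy) and 25% OP9-hDLL1 (30 Gy), in IMDM with 10% fetal calf serum and 50 μM β-mercaptoethanol. The following day, add 1,000 progenitors and these cytokines in ng/mL: FLT3L 100, SCF 5, TPO 5, GM-CSF 5, IL-7 1 and M-CSF 0.5. Refresh half weekly and collect after 14 to 21 days.

Labs get different results, so pilot this against direct OP9/OP9-hDLL1 culture, with the same cytokines and the same two or three donors.

Why should the stroma matter? The likeliest explanation is that MSCs promote growth while OP9-hDLL1 drives differentiation through Notch, though losing parental OP9 or irradiating more gently could play a part.

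Book your runs around MSC cultures if their day 14 XCR1+CLEC9A+ yield is clearly better.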